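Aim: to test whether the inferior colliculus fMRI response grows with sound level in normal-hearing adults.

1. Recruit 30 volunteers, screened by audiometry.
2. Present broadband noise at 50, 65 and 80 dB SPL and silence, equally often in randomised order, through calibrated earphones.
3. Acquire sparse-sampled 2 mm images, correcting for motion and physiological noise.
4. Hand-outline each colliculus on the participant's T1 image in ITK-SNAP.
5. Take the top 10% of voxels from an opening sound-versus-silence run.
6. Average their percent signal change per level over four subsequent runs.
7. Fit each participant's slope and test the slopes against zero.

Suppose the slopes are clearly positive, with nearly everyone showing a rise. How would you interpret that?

Lying in the scanner, a volunteer hears a noise presentation, a burst of acquisition sound and then relative quiet. The colliculus responds to the scanner too, so I first wonder whether that contaminates the comparison. Sparse sampling largely separates the two responses, and randomisation spreads any lingering response or adaptation across levels. Background noise could partly mask the 50 dB stimulus and affect the curve's steepness, but a larger response to louder sound would still be an auditory effect.

At 80 dB, the listener might startle, breathe differently or pay more attention. This matters for a small structure beside pulsating cerebrospinal fluid. However, that level is only moderately loud, startle should habituate with repetition, and motion and physiological noise are corrected. Attention may contribute a little, but I doubt these effects would produce a rise in nearly everyone on their own. The middle-ear reflex and neural adaptation would tend to flatten the response at the highest level.

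I then ask whether choosing the strongest voxels builds in the answer. They come from a separate opening run, so the noise that helped select them should not inflate slopes in the later runs. They represent the most sound-responsive part of the colliculus, which is a sensible place to test this aim. Individual outlines limit the inclusion of neighbouring tissue, while partial volume at 2 mm and small head shifts would mostly dilute the effect. Finally, including silence as a numerical level could confuse detection with growth, but I read it as the baseline for percent signal change at the three sound levels.

I would keep the plan as it stands and interpret the result as good evidence that the fMRI response in sound-responsive inferior colliculus grows between 50 and 80 dB SPL in normal-hearing adults. I am quite confident, as the risk of an artefact producing such a consistent rise seems low.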